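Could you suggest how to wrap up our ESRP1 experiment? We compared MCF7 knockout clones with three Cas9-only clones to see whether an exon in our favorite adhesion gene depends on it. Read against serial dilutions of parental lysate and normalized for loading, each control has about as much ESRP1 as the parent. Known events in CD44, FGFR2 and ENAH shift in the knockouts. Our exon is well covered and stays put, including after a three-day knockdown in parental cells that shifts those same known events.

Go ahead and write this up as a negative result. I would hesitate if your controls had come through selection with much less ESRP1 than the starting line, or if you knew only that they had a band. Such a comparison can miss every target except those that respond to small amounts of protein. Your dilution series puts all three controls at the parental level, so your experiment tests the loss of a normal dose.

1. Calculate the fraction of transcripts that include the exon in each sample.
2. Estimate the difference between knockout and control with a confidence interval, treating clones as the biological replicates.
3. Plot CD44, FGFR2 and ENAH beside your exon, and include the blot you already have.
4. Show the knockdown, which makes adaptation during cloning an unlikely explanation.

You can then state that ESRP1 has little influence on this exon in MCF7 cells under the conditions tested, with the interval showing how small a change could have escaped you. That claim needs no new clones or titration.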